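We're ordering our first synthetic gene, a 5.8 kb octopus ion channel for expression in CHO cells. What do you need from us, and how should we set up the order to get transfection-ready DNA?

The vendor needs your protein sequence, host, vector and DNA quantity. Check the sequence against transcript data first, because octopus channels often undergo RNA editing that changes amino acids.

1. Order a cloned, sequence-verified gene in a CMV vector such as pcDNA3.1, with a Kozak sequence and stop codon. Leave it untagged and cotransfect GFP.
2. Request CHO codon optimization that avoids repeats, cryptic splice sites and bacterial promoters.
3. Flag it as potentially toxic to E. coli, since long channel genes can rearrange even after optimization, and ask for a stable strain at 30 °C. Agree on fallbacks beforehand: a lower-copy vector, then resynthesis with codons as different as practical from the native and failed sequences, which may remove the troublesome features.
4. Specify 0.5 to 1 mg of endotoxin-free, mostly supercoiled DNA at 1 µg/µL, with whole-plasmid sequencing of the final prep.

Allow roughly four to eight weeks. Aliquot it on arrival, since that much DNA may spare you regrowing a difficult plasmid.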